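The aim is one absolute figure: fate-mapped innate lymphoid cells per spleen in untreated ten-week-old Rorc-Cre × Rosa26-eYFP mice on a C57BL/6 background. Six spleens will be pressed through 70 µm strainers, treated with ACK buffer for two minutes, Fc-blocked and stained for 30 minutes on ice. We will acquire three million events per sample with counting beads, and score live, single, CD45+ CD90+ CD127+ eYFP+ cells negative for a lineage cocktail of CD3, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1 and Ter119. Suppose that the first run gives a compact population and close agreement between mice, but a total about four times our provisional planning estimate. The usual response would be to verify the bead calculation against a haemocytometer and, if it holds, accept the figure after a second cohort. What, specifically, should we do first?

A fourfold excess could simply mean that your provisional estimate was low, so I wouldn't reject the result on that basis. A bead error could also scale every sample equally, but a haemocytometer only tests total cellularity. Neither that check nor a second cohort tells you whether the gated cells are ILCs. Losses during straining or ACK treatment would tend to lower the total, and three million events should make sampling noise far too small to explain it.

So what else could occupy that gate? Rorc-Cre marks essentially all αβ T cells, because they express RORγt as double-positive thymocytes. Most resting splenic T cells are also CD45+, CD90+ and CD127+. None of your positive markers excludes them, which leaves the separation resting on surface CD3 and TCRβ, two parts of the same complex that dim together. Assuming a typical 20 million T cells per spleen, just 0.1% falling below the lineage threshold would add 20,000 cells, enough to rival a rare ILC population. Untreated mice give little reason to expect widespread receptor downregulation, but such a small tail doesn't require it. Those cells could look compact and recur consistently with identical staining, so the agreement between mice doesn't settle this.

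I'm confident that this is the first thing to test, although contamination remains a risk and is not yet a finding. Before running a second cohort, stain a spleen or two with your existing panel plus CD5 and intracellular CD3ε in separate channels, using a formaldehyde prefixation that preserves eYFP. Compare the gated cells with conventional T cells in the same tube, and don't exclude on CD4, which genuine LTi-like cells can express. If a substantial fraction carries those T cell markers, correct the gate and recount. If the population is negative, go ahead with the bead check and confirmation cohort.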